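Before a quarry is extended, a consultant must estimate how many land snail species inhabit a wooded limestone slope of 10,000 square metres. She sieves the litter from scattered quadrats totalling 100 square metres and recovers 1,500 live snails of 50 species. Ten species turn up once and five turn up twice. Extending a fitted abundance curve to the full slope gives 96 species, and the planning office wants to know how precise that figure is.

Question 1. How do you compute the standard error from the counts and areas actually sampled?

Answer. Use Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). Here s = 50, S = 96 and the unseen number is U = S − s = 46. The logseries parameter α ≈ 10 solves s = α ln(1 + n/α) for n = 1,500. With areas a = 100 and A = 10,000, calculate ω = aα/n, x = a/(a + ω) and X = A/(A + ω). The variance is about 99, making the standard error 10 and the 95% interval roughly 77 to 115.

Question 2. A colleague uses Fisher's formula and gets a standard error of 2.6. Why is this so small?

Answer. That variance flattens out at α ln 2. Applied to the whole slope, it behaves as though all the litter had been sieved, when only 1% was. It is nearly fourfold too small as a standard error, even for a perfect logseries.

Question 3. What does the wider interval still leave out?

Answer. It excludes clumping and model error. A good fit in the quadrats cannot prove that the slope follows a logseries, so she must state that assumption.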